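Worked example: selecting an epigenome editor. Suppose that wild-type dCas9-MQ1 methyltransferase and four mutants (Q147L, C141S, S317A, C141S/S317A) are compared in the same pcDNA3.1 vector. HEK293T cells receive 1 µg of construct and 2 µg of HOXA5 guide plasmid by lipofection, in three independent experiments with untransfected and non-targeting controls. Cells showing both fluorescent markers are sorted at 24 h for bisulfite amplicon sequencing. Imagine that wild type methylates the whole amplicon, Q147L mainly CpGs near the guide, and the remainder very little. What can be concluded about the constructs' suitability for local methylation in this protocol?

I first want to know what differs between these constructs besides catalytic activity. The vector, DNA dose, guide and harvest time are shared, and sorting for both markers removes most of the variation in transfection. But fluorescence doesn't guarantee equal amounts of folded, nuclear enzyme, so I can't assume that expression cancels. A poorly expressed mutant could look inactive, and Q147L could look focused partly because there is less of it. That would matter if I were ranking intrinsic enzyme properties. Here I am choosing a construct at a fixed dose and time, so expression is part of the performance being tested.

Next I wonder whether the methylation near the guide is really targeted, since those CpGs might simply be the most accessible ones. Untransfected cells can't settle that, because they lack the enzyme, but a non-targeting guide with the same construct can. To overturn my reading, it would have to reproduce much of the local peak. That seems unlikely for a weakened enzyme whose activity clusters beside its binding site, and the planned control would reveal it.

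Finally, bisulfite PCR can favour methylated or unmethylated molecules, and that bias needn't cancel between samples with very different methylation. It could distort the percentages. However, every CpG is read from the same amplicon, so it is a poor explanation for a reproducible peak beside the guide in one construct and broad methylation in another.

I would conclude that Q147L is the most suitable of the five for local methylation at HOXA5 in this 24 h protocol, given low methylation in its controls. Wild type is active but too poorly confined, while C141S, S317A and the double mutant do too little under these conditions. That choice doesn't establish genome-wide specificity, persistence or gene silencing, which would need their own measurements.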